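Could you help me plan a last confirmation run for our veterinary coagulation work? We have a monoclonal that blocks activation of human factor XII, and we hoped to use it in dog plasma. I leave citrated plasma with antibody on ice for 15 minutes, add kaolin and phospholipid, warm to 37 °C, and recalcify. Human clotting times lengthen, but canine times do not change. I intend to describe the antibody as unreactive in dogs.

Move the warming ahead of the kaolin. Canine factor XII might bind slowly on ice, letting irreversible activation outrun the antibody even though your human control succeeds. Incubate both plasmas with antibody at 37 °C, starting with 30 minutes, beside matching iced tubes, and then activate. Plasma can deteriorate when warm, so compare against equally warmed antibody-free plasma, and include kaolin-free tubes with and without antibody. Check binding by native gel shift. Rescue is not assured, but judge canine reactivity only after this run, and state the pre-incubation conditions.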